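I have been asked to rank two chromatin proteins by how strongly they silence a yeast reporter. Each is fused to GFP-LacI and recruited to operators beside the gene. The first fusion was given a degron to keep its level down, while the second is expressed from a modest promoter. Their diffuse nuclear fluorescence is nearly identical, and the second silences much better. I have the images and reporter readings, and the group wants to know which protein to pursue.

Before ranking them, I need to know how much of each sits on the DNA. Matching the free pools does not settle that, because destroying a bound molecule vacates its operator. Degradation acts as another off-rate: Kd,app = (koff + kdeg)/kon, where the constants describe dissociation, degradation and association. LacI lets go slowly, so a degron can cost roughly fifteenfold in bound protein below saturation. My poor silencer may simply be scarce at the reporter.

I will rebuild the first fusion without its degron and keep its level low with a weak promoter. Then I will image each fusion across a range of expression with identical settings, plot background-subtracted spot intensity against surrounding nuclear fluorescence, and find its plateau. Spot divided by plateau estimates occupancy. I will compare silencing with both fusions at the lowest expression near saturation.

I cannot just correct the old readings using half-life. The size of the penalty is known only for one degron, and the tag might also hinder binding directly. The ranking will wait for matched occupancy.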